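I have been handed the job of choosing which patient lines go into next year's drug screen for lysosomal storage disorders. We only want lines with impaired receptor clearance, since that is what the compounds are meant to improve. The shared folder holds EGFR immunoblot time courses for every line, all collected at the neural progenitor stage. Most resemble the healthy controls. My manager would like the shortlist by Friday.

A shortlist drawn from this folder could discard the very lines we need. Clearance defects can emerge only after differentiation, and even then they can spare EGFR. I should label these lines "EGFR degradation preserved in progenitors" and keep them in contention.

I need neurons from each line and a receptor that enters differently. I will pair EGFR with the raft-dependent coxsackievirus and adenovirus receptor, CAR, triggering them separately with EGF and recombinant canine adenovirus type 2 fiber knob. Once I have times at which healthy neurons clearly lose each protein, I will express receptor/actin as a percentage of baseline. I must score the receptors separately, because averaging could dilute a selective defect.

A line qualifies if either receptor reproducibly persists relative to controls. Where replacement enzyme exists, I will add treated wells, since restored clearance would give the screen a positive control. I cannot assume CAR will be affected across diseases, as the evidence is sparse. On Friday I will propose this pilot and mark the shortlist as pending.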